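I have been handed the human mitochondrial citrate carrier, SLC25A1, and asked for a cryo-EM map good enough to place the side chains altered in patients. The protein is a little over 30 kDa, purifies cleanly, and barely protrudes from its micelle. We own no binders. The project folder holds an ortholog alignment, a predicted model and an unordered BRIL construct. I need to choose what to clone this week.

Side chains demand a rigid marker, and BRIL junctions can flex even when predicted to be helical. I'd rather use the nanobody against a relative, uncoupling protein 1, which grips the loop joining helices 4 and 5. Provided my corresponding loop is comparably long, variable and tolerant of mutation, I'll swap in that epitope, roughly 20 residues, linker-free and in register, plus the neighbors supporting it. Then I'll adjust the nanobody's framework so the universal Fab, NabFab, can enlarge it. Precedent is slim, so I'll verify transport and inspect the carrier's helices in pilot data.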